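## Oestradiol escapes the standard micronucleus schedules

In an in vitro micronucleus assay without S9, you normally call a compound negative if neither a short nor a roughly 24-hour exposure raises micronuclei at up to about 50% cytotoxicity. In TK6 cells, those schedules miss oestradiol. It is negative after 4 or 23 hours of exposure but positive at 40 µM and above after 48 hours, with each exposure followed by 23 hours of recovery in cytochalasin B. Extending exposure from 23 to 48 hours adds little cytotoxicity at similar concentrations. The 48-hour exposure is also positive in MCL-5 cells.

TK6 cells are already responding at 23 hours, when 60 µM oestradiol raises CDKN1A (p21) mRNA more than tenfold and makes cells accumulate in G1. One plausible guess is that arrested cells need longer to pass through mitosis with the compound present, but the later harvest could instead simply give cells damaged on the first day time to divide.

## When to add a 48-hour exposure

For oestradiol in TK6 cells, add a 48-hour exposure followed by 23 hours in cytochalasin B (4.5 µg/ml). This schedule detects the micronuclei whichever explanation is right. Use concentrations similar to those for 23 hours, covering 40–60 µM, and measure relative population doubling in parallel cultures without cytochalasin B, keeping it above about 50%.

Whether other oestrogens, other compounds that slow the cell cycle, or primary lymphocytes behave this way isn't established. Before extending the approach to other cells, compare vehicle and 40–60 µM oestradiol in those cells on three schedules of exposure plus recovery: 23 + 23, 48 + 23 and 23 + 48 hours. Add cytochalasin B for the last 23 hours of each.

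- If only 48 + 23 is positive, extend the exposure.
- If only the two longer schedules are positive, a later harvest suffices.
- If 23 + 23 is positive, oestradiol needs no extension in your system.
- If none is positive, verify assay sensitivity before adopting an extra arm.

After that check, the first thing to try for choosing which other negatives to extend is measuring p21 mRNA or cell cycle distribution at 23 hours. Neither is established as a predictor of later micronuclei.

Do not make the longer exposure mandatory for every negative, because how often it gives misleading positives with non-carcinogens isn't established. Keep the short and 24-hour exposures as your default, and accept their negative result when nothing suggests a delayed response. If you are testing oestradiol, or have a specific reason such as a positive after long exposure in another cell line, run 48 + 23 hours before calling the compound negative.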